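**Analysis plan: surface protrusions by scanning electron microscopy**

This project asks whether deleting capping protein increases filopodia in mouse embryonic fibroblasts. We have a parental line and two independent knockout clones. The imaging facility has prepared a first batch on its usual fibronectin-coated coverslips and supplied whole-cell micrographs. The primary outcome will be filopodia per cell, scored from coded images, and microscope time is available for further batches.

A quick count from this batch could wrongly suggest that deletion adds no filopodia. Fibronectin can drive knockouts toward stress fibers and large adhesions, and better resolution cannot reveal protrusions that never formed.

We will therefore prepare every line in parallel on plain glass, poly-L-lysine and fibronectin, with matched serum and gentle fixation. We will subtract the parental mean from each clone's mean within each surface, then compare those differences. An increase seen only with weak adhesion will indicate masking, provided live imaging of companion dishes excludes retraction fibers. Results will be reported by substrate.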